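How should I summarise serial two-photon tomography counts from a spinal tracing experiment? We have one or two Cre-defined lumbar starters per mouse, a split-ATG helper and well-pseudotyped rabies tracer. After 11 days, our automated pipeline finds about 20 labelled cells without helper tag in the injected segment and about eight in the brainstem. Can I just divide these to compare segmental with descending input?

Segmental labelling arises both from synaptic spread and from direct tracer entry through leaked TVA, even with your reagents. The directly infected cells look tag-negative and could account for all 20, while the brainstem is spared, so plain division overstates segmental input.

Run several matched no-Cre mice through the same pipeline at 11 days, since background grows with time. Verify that their brainstems are blank. Use (mean segmental − mean control segmental)/mean brainstem. Then subtract your highest control from each mouse's segmental count, discarding none. Claim segmental dominance only if it persists.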